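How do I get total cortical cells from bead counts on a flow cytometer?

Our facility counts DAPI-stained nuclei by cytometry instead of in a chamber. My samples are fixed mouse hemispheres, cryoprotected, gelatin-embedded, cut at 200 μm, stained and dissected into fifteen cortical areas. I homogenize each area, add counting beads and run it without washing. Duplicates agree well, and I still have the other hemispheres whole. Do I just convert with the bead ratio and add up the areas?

The bead ratio tells you how many nuclei were in the tube when the beads went in. It cannot detect anything lost earlier, during sectioning and dissection, and neither can duplicates. Those stages can leave the sum about 25-30% below intact cortex, whichever instrument does the counting.

Use your spare hemispheres. Take out each cortex in one piece, matching the sectioned side's outer edges and white matter trimming. Homogenize it and count it with the same beads and gates, accounting for dilution. For each mouse, F = intact count / sum of area counts. Multiply its areas by that F before averaging mice, and report both F and the uncorrected numbers.

Look for similar factors across mice, and compare the intact counts with independent ones for the same anatomy. Your corrected sums will inevitably equal the intact counts, so that isn't a test.

I would expect F near 1.4, but the evidence for that is sparse, and your own measurement takes priority. The scaling assumes left-right symmetry and even proportional loss, so it won't rescue an area or cell type that was lost selectively.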